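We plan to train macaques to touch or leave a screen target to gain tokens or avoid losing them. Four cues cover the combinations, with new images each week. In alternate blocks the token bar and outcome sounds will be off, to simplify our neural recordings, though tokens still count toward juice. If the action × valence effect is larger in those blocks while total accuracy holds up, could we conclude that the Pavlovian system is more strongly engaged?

Your recording convenience also removes the subject's view of what its actions accomplish. A subject in that position may change how it decides in more than one way, and a score made by subtracting conditions can give the same number for quite different changes.

Turning off the bar might reduce the animals' sense of control, so that cue value drives them more. It might also just make them hesitant. If touching for a gain stays near ceiling, hesitation will show mostly on loss cues and widen the interaction. You could then label neural activity as Pavlovian when it reflects caution. Steady accuracy wouldn't exclude this, since better withholding offsets missed touches.

In young adults, limited evidence suggests that hiding feedback raises measured bias by around 40%, chiefly through fewer responses to loss cues, while overall accuracy improves slightly. In macaques that is only a suspicion, but make a larger bias your working prediction and leave its cause open. Tabulate all four conditions by block type, looking for stable go-to-win, worse go-to-avoid and better nogo-to-avoid. Refit single trials with logistic regression, including block number, to check dependence on scale. Then compare models that let the general tendency to touch, the Pavlovian weight, or both change when the bar is off.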